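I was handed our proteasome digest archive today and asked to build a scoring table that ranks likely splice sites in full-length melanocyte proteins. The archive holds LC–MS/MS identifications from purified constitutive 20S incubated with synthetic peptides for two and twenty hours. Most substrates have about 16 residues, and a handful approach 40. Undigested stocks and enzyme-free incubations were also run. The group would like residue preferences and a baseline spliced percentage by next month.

My first thought was to pool every junction, but a protein is nearly all interior, and our peptides end wherever someone chose to stop the synthesis. Products keeping an original end tend to be about half spliced, against roughly 13% of the others, probably because end fragments need just one cut. Pooling would inflate my baseline and teach the table our arbitrary boundaries. Longer substrates should give a lower share, despite offering more pairings.

I will use the two-hour samples to limit product re-entry and remove anything seen without enzyme. That leaves a gap, because a faulty synthetic chain can be cut into an apparent splice only when enzyme is present. I must search the undigested stocks for such precursors, especially deletions in hydrophobic peptides, and drop products sharing their junctions. Key products need confirming with independently synthesized substrate.

Next I will label a product terminal if any part of it, including either splice partner, contains the substrate's first or last residue. The rest are internal, and ambiguous mappings get flagged.

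For each substrate I need the terminal spliced fraction T, the internal spliced fraction I, and the terminal fraction of all unique products, w. The overall share is wT + (1 − w)I.

Only internal products will supply the preferences and baseline. I could lose about two thirds of my spliced identifications, so I should request more long substrates. A pilot digest will give w for forecasting their share, with T = 0.5 and I = 0.13 as placeholders.

The mechanism is inferred and support at long lengths is thin, so I will plot all three quantities against length, resampling whole substrates for uncertainty. I expect only w to fall much. If T or I drifts, I will use length-specific values. My handover must also say that the baseline approximates sequence diversity and cannot predict molar yield or HLA presentation.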